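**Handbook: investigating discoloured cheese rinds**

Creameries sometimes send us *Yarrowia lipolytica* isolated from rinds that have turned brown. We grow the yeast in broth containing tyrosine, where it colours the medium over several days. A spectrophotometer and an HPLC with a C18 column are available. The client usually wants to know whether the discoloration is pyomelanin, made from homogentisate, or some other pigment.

Collect broth for homogentisate analysis as soon as it starts to discolour.

1. Follow a pilot culture by reading filtered broth at 400 nm. Onset depends on strain and medium, so a borrowed harvest time is unreliable.
2. In a fresh culture, sample at the earliest browning. This choice matters most, because the free compound can all but disappear while the broth is still deepening in shade.
3. Take flanking samples on both sides, no more than 12 hours apart. The brief early peak is known mainly from one bacterial strain, and this series checks whether your yeast behaves similarly.
4. Promptly pellet each sample, add 100 µL of glacial acetic acid per mL of supernatant, respin and freeze at −20°C. Acid and cold slow further oxidation.
5. Dilute threefold in 10 mM acetic acid, filter and run with detection at 290 nm. Spike a duplicate with standard, because other broth components may elute nearby.
6. If only brown broth was tested and it was negative, repeat earlier. Reporting "not pyomelanin" could misdirect the creamery.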